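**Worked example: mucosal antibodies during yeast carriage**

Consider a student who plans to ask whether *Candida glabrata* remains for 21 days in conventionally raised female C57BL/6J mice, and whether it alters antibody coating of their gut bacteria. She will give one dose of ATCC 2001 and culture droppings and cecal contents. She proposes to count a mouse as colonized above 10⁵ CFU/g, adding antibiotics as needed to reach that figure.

Her threshold would reject a working model. Without antibiotics, three-week colonization can sit near 10³ CFU/g in the cecum, and using drugs to raise it would disturb the bacteria whose coating she wants to measure.

She should judge success by persistence and test for it in a few cages first. This matters because laboratories obtain different outcomes, including clearance in the first week or two, and using the same strains does not ensure agreement.

Eight-week-old mice on standard chow and plain water each receive 10⁸ live cells, while controls in their own cages receive buffered saline. She cultures individual droppings every few days, and ceca on day 21, using chromogenic Candida agar. CFU/g equals the colony count divided by the grams of material on the plate. Thus five colonies from 0.1 mL of an undiluted 50 mg/mL homogenate represent 10³ CFU/g.

Empty plates after a viable dose and sensitive culture should be read as true clearance. She should start the antibody work only after most dosed mice show level counts through day 21 and the controls show none.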